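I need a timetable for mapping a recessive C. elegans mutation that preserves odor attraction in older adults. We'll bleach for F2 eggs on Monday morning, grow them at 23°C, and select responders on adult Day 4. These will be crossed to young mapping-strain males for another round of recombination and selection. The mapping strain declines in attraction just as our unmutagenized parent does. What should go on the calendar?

Background differences in behavior are the usual mapping worry, but your matched strains largely answer that. The fragile point is that each round starts from aging parents. Any serial scheme that breeds so late risks shrinking to a few families. For you, that means fewer independent recombinants, a broader interval and possibly a repeated round.

The calendar should therefore include an early step that can enlarge those broods. Counterintuitively, temporary FUdR treatment followed by Day 4 mating can give more offspring than mating by itself. It is unexplained and not widely confirmed, so reserve a preliminary run to measure the gain in your strains.

On Wednesday morning, at 48 hours, start 25 µM FUdR. On Thursday morning, at 72 hours, wash onto seeded, drug-free plates. Pick L4 males on Saturday. On Sunday morning, at 144 hours, select without azide and add the responders to those Day 1 males. Repeat the pulse on their F2.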